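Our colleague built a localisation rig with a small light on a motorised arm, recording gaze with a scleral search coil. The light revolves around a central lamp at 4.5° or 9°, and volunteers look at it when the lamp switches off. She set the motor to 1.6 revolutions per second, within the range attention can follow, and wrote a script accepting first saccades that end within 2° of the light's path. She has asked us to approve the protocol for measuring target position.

The motor needs to run much more slowly. Being able to attend to a revolving light does not ensure that a saccade will reach it. On the outer path, expect amplitudes of only about 60% of the radius. The script would reject typical responses and leave a deceptively accurate remainder. The shortfall seems to involve saccade programming, so it should not be reported as perceived position either.

We recommend these revisions.

1. Express the motor setting as speed along the path, v = 2πRf. The present values are about 45 and 90°/s. Predict gain, the ratio of amplitude to radius, from 0.39 + 0.56 exp(−0.010v).

2. Decide what minimum gain g the measurement needs, and calculate v_max = −100 ln[(g − 0.39)/0.56]. There is no sharp boundary, but accepting 0.85 permits about 20°/s.

3. Set the motor no higher than v_max/(2πR). That means about 0.71 rev/s at 4.5° and 0.35 at 9°. A single setting must obey the lower figure.

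4. Remove the 2° acceptance rule and pilot with the arm parked, then turning below and above each limit. Extinguish the light as the saccade starts to limit adaptation. Refit the gain curve with random effects for volunteers, and revise the limits. Include a test of an additional radius effect, because the evidence that linear speed alone governs gain is thin.

5. Inspect every volunteer's gain and peak velocity. Fit peak velocity = a√amplitude with the arm parked. Responses to the moving light that fall beneath this fit are slow for their size.

6. Report angular error apart from amplitude. As a guide from 12° orbits, saccades point about 80 ms behind the target at up to 0.5 rev/s, with lag varying widely between people above that. Directional standard deviation is approximately √[6.5² + (360f × 0.087)²] degrees.

If fast rotation is essential, she should consider perceptual judgements made with gaze held centrally.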